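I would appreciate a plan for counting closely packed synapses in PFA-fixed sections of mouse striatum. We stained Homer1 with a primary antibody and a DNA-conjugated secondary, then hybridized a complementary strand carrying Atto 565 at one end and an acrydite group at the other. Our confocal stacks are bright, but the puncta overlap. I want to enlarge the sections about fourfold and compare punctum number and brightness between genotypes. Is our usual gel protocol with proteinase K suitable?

Dropping the digestion in a hurry to protect brightness would risk torn, unevenly expanded tissue and wrong counts. Softening threatens the signal when a dye is held in the gel only through a protein, as a HaloTag ligand is. Such samples can be expanded about twofold in water without softening, using light anchoring and a high-acrylamide, low-acrylate gel, although labs report mixed outcomes and a trial section is needed.

Your dye, however, shares a DNA strand with acrydite, which polymerizes into the gel. Its attachment survives the loss of the protein, so go ahead as usual.

1. Image one section beforehand to record landmarks.
2. Equilibrate the sections in cold PBS containing 2 M NaCl, 8.6% sodium acrylate, 2.5% acrylamide and 0.15% bis-acrylamide, all by weight per volume. This label needs no acryloyl-X.
3. Replace that with fresh solution supplemented with 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and 0.2% APS, adding the APS last. Keep it at 4°C for about 25 minutes.
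4. Transfer the sections to chambers and polymerize for 2 hours at 37°C.
5. Trim the gels and digest overnight at room temperature, in the dark, with 8 units/ml proteinase K in 50 mM Tris at pH 8, 1 mM EDTA, 0.5% Triton X-100 and 0.8 M guanidine hydrochloride.
6. Wash in excess pure water, changing it until the gels stop growing. Expect roughly fourfold.
7. Mount on poly-L-lysine-coated glass and image with a water objective, holding settings constant across genotypes.
8. Segment the puncta, subtract local background and sum each one's fluorescence. Divide imaged volumes by the cube of the measured expansion factor before calculating densities.

Take your reference section through first and examine it for distortion. Process both genotypes side by side, because polymerization can bleach some dye and you want that to affect them equally.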